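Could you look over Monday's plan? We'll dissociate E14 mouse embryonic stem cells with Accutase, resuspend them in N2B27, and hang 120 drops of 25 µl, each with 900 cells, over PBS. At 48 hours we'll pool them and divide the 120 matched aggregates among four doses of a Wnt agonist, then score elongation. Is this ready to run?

Your figure of 120 matched aggregates comes from counting containers, although the cells will decide how many objects form in each. Rules about self-assembly are learned under particular conditions. When a plan takes its vessel from one protocol and its medium from another, a rule that holds in both can fail in the combination.

Here, drops give single aggregates in serum with LIF, and N2B27 gives single aggregates in round-bottomed wells. Yet N2B27 drops of about 800–1,000 cells typically form several unequal aggregates over the first two days. The reason is unknown, and the evidence is too thin to say how many you'll get. Expect more, smaller and less uniform aggregates than you planned for. Since size affects elongation, that spread could blur your dose response.

I would change the vessel before Monday. Seed a counted suspension into non-adherent, round-bottomed 96-well plates, starting near 300 cells per well and testing roughly 200–800 for your line. Don't carry over the 900, because aggregates above about 600–800 cells tend to become disorganised or form multiple outgrowths. At 48 hours, confirm that each well holds one aggregate. Then give the agonist from 48 to 72 hours, leaving each aggregate in its own well so that none can fuse.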